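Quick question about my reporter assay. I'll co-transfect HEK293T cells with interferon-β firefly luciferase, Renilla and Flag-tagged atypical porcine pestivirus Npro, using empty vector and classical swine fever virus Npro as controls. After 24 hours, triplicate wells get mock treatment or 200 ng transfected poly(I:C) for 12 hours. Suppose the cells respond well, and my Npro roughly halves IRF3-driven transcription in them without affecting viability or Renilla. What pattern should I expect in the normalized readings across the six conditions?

I'll start from what this reporter assay was built around: cells with an intact RNA-sensing pathway, and an antagonist expressed in the same cells as the reporter. HEK293T cells have little TLR3, so poly(I:C) simply added to the medium could fail. Here it is transfected and reaches RIG-I and MDA5, and the cells are stated to respond well. Co-transfection should also put Npro into most reporter-bearing cells, with 24 hours to accumulate.

Next I wonder whether Npro behaves like an ordinary tagged protein. It is an autoprotease that cuts at its own C terminus, so a Flag tag there could be lost. That could confuse an expression blot, but the functional effect is already given, so it doesn't alter my prediction. Unchanged Renilla and viability also mean that the denominator should be sound.

Does halving IRF3-driven transcription halve this reporter? The interferon-β promoter also uses NF-κB and AP-1, and they would need to drive substantial output independently to mask the inhibition. These factors work cooperatively, with induction depending heavily on IRF3, so I expect the reporter to track it fairly closely.

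I therefore expect all three mock conditions to have low firefly-to-Renilla ratios, with the two Npro groups equal to or slightly below empty vector. With poly(I:C), empty vector should be highest, the atypical porcine pestivirus Npro should reach about half of that, and classical swine fever virus Npro, which promotes IRF3 degradation, should probably be lowest. Setting stimulated vector to 100, my rough figures are a few units to 10 for the mocks, about 50 for the test Npro, and 10 to 30 for the positive control, depending on its expression. I'd scale all six to one common vector reference, since dividing each construct by its own mock could hide some inhibition if its baseline also falls.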